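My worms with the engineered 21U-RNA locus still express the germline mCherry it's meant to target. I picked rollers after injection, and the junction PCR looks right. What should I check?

My first suspicion is that you don't yet have a homozygous, correct edit. Rolling only reports the co-injection marker or co-edit, and a junction PCR can be positive in heterozygotes or, if both primers match the donor, from an array. I'd check in this order.

1. Confirm the allele. Single 12 to 24 non-rolling progeny from a positive line, let them lay, and genotype with both primers outside the homology arms. Sequence the product, since a 21 nt replacement won't change its size. Keep two independent homozygous lines, or screen more F1s if you find only wild type.

2. Check the design in that sequence. The piRNA should start with U, be antisense to the spliced mRNA, and retain the native upstream Ruby motif and spacing. Compare it with your strain's actual mCherry, because codon-optimized versions differ considerably.

3. Give silencing time. Propagate homozygotes for three to five generations at 20°C, scoring about 30 adults each generation beside the parental reporter at identical exposure. Partial dimming is easy to miss by eye.

4. Find out whether the piRNA is made. If the worms stay bright, sequence small RNA from young adults, using RppH or polyphosphatase treatment to capture 22G-RNAs too. If only your 21U-RNA is missing, rebuild it in a more highly expressed locus. If it is present with few mCherry 22G-RNAs, suspect the target.

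5. Test whether the reporter is resistant. Some established germline transgenes and tagged endogenous genes resist piRNAs, and PATC-rich introns can protect them. Cross in a known silenceable reporter carrying the same target site. If that one switches off, change reporters or target several sites. Feeding mCherry RNAi in parallel is a cheap check that the shared downstream machinery works.

If a single piRNA proves too weak, fall back on a piRNAi array expressing about six guides against mCherry. Freeze the unexposed reporter strain now, because silencing can persist for generations after the trigger is crossed away.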